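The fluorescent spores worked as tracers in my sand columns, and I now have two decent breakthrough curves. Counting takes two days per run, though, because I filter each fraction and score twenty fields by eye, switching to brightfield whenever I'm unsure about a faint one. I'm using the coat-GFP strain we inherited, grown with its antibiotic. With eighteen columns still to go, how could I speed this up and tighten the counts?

I'd move to flow cytometry with counting beads, if you can get access. At a minute or two per fraction, a run takes a few hours, and 1,000 events gives about 3% counting error.

First, though, check those faint spores. Growth with antibiotic may mean the fusion is on a plasmid, which can leave some spores dim or completely dark even when nearly all carry the resistance marker. An automated counter will miss the dim ones you now rescue by brightfield, and dark ones would already be missing from your counts.

1. Photograph stock spores in phase contrast and fluorescence. Pick about 300 in phase contrast first, then score the fraction that is clearly labeled against untagged spores. If it is high, carry on. If many are dim or dark, check the strain record and consider a single-copy chromosomal fusion, allowing a few weeks to build one. It usually labels more evenly but less brightly, so check that it stands out from your background.
2. Make one well-washed batch for all eighteen columns, and store it in water at 4 °C in the dark. A constant labeled fraction cancels out of C/C0, provided you count influent and effluent the same way and bright and dark spores travel alike, so compare that fraction in influent and effluent once. For absolute numbers, divide fluorescent counts by that batch's labeled fraction.
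3. Set gates on side scatter and green fluorescence using your stock, unlabeled spores and spore-free column effluent, since sand fines will be the main background.
4. Add about 0.01% Tween 20 to the collected fractions, vortex, and add beads. Count the influent in triplicate with every run, and use blanks to check carryover.
5. Validate against your manual counts on about ten fractions spanning the peak and tail before switching.

Without a cytometer, keep filtering but photograph the fields at fixed exposure and batch count them in Fiji with one threshold. Adjust the filtered volume to get roughly 400 spores per sample, which gives 5% counting error. Filtration also remains best for very dilute tail fractions.

If labeling is the obstacle, heat fractions at 80 °C for ten minutes and plate dilutions on the strain's usual agar without antibiotic. That counts viable spores regardless of brightness and reads out overnight, provided your sand has few native spore formers.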